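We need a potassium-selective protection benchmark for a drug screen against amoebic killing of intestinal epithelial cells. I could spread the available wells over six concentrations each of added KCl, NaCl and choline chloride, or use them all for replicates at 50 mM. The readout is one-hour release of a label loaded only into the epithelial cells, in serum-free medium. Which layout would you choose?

Dying amoebae are the usual worry in a mixed culture, but they start with no label and so won't be counted as dead host cells.

More important is that your benchmark is a difference between two treated groups. If the reference treatment works in the same direction, the difference understates the effect. A collagen sponge used as a blank in rat spinal surgery, for instance, itself draws macrophages into nerves, so comparing sponge groups misses part of what the implant does.

Your blanks are sodium and choline, and at 50 mM either can block most killing in these cells, by an uncertain mechanism. Sodium comes close to potassium there. Extra replicates would measure a tiny gap precisely, and you might discard a useful benchmark as nonspecific.

Take the six concentrations, doubling from about 1.5 to 50 mM. Reserve wells for no added salt and for potassium sulfate at half the molarity. After subtracting salt-matched spontaneous release, fit half-inhibitory concentrations (IC50s). The two potassium salts should agree per potassium ion and lie reliably below both controls. For routine screening plates, then use a dose near the geometric mean of the IC50s for KCl and the strongest control, probably about 12 mM.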